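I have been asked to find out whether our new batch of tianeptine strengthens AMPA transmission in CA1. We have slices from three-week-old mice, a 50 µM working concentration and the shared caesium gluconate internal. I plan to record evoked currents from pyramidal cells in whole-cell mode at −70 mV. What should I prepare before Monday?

Whole-cell dialysis drains polyamines, which can enlarge EPSCs even at −70 mV and hide potentiation. I will therefore put 100 µM spermine in my internal. Tianeptine, like δ agonists, seems to relieve postsynaptic polyamine block independently of disinhibition, so that block must survive. Since findings vary between labs, I will alternate pipettes with and without spermine under GABA-A blockade, watching from break-in. Any µ agonist we try later needs testing with inhibition both intact and blocked, as some only disinhibit even in undialysed tissue.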